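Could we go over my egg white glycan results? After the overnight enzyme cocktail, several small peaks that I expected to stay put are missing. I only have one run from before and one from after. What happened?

My best bet is that the cocktail really digested them, although one pair of runs can't prove it, and much depends on which enzymes you used. Egg white contains many minor hybrid and GlcNAc-terminated glycans that overlap and are easily misassigned. With hexosaminidase or mannosidase present, peaks you expected to survive may be legitimate substrates, in which case the assignments need revising.

The next possibility is that dilution or cleanup losses pushed them below detection, which injecting more should reveal. Third is unwanted enzyme activity, since native preparations can carry traces of other glycosidases that matter overnight. Move this up the list if you used bovine kidney fucosidase with mannosidase. That fucosidase can carry hexosaminidase, which may remove the terminal GlcNAc protecting a glycan from mannosidase, so a lost peak need not have contained fucose. Finally, a retention shift could have hidden the peaks under their neighbours.

Start with the traces you have. Align them in glucose units if you ran a ladder, then compare total areas. With a reducing-end fluorescent label, digestion should roughly conserve area after correcting for dilution, and products elute earlier on HILIC. A matching gain in earlier peaks suggests digestion, particularly if other equally small peaks survive. If everything has shrunk, suspect recovery or injection.

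Next, split the same pool into an untreated aliquot, an overnight buffer-only control, the full cocktail in duplicate, and cocktails each missing one enzyme. Give them identical cleanup, match the final acetonitrile content, and run them together with a ladder. Keep some pool back for follow-up.

If the peaks vanish without enzyme, look at the buffer and cleanup. If they survive everywhere, the original result was probably a handling or injection problem. If omitting one enzyme rescues them, test that enzyme under the same conditions on a standard it should leave alone, such as an unfucosylated, GlcNAc-terminated glycan for fucosidase. Cleavage points to contamination, so switch to a recombinant version or another lot. An intact standard favours misassignment, provided it carries the terminal sugar you suspect is being removed.

If it is still unclear, LC-MS of the undigested pool will give you compositions for the missing peaks. Until then, mark those assignments as provisional.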